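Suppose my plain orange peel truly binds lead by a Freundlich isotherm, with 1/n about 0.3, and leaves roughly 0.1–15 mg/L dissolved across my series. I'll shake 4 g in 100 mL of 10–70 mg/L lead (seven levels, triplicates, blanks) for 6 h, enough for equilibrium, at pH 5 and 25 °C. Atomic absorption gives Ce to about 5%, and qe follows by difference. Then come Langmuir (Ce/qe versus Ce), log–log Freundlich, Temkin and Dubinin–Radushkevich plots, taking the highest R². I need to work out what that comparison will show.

I start with what these plots assume. They grew out of adsorption on fairly inert solids and need equilibrium and a reliable mass balance. Peel can leach organics that hold lead in solution, but here the Freundlich relation is given for dissolved lead, and equilibrium is reached. Uptake is at least about 79%, so a 5% error in Ce puts at most about 1.4% into qe.

My real worry is that linearisation could favour the wrong model. Plotting Ce/qe against Ce puts Ce on both axes, which flatters Langmuir. With these data, I would be plotting Ce^0.7 against Ce, and I estimate an R² of roughly 0.98 despite the curvature. Could noise drag Freundlich below that? Logarithms suit a constant percentage error, and I get residual scatter of about 0.02 in ln qe against a standard deviation near 0.5. That gives an R² of roughly 0.998, so the errors would need to be about three times larger to threaten the ranking.

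I therefore expect Freundlich to win correctly, returning 1/n close to 0.3. Langmuir should come a deceptively good second, with systematically curved residuals, followed by Temkin at roughly 0.9 and Dubinin–Radushkevich probably last.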